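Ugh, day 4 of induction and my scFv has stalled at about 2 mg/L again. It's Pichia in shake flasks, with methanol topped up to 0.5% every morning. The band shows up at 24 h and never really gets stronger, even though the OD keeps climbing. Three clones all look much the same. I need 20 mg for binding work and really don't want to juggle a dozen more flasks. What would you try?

I'd try a denser, cooler induction with casamino acids and harvest at 48 hours. An early plateau while cells keep growing most likely means proteolysis is cancelling out production.

Grow in BMGY, then resuspend at OD 30 to 50 in BMMY with 100 mM phosphate, pH 6, and 1% casamino acids. Induce at 20 °C in baffled flasks filled to 10 to 20%, feeding 0.5% methanol morning and evening.

Alongside that, separate the likely causes:

- For proteolysis, incubate cell-free 24 h medium overnight at 30 °C, alone and mixed with day 4 medium, against frozen controls. If the band fades, compare pH 6 and 7 cultures or try protease-deficient SMD1168.
- For methanol starvation, compare once and twice daily feeding. A dense Mut+ culture can exhaust 0.5% well before morning.
- For poor secretion, blot the pellet. Plenty of retained scFv favours PDI coexpression or a leader swap over extra gene copies. The Ost1 signal sequence can improve ER entry, but results vary between labs and proteins. Test it with and without the alpha-factor pro region against the complete alpha-factor leader, checking yield and product size.

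To get more from the same flasks, spin down every 24 hours and return the cells to fresh BMMY, chilling or purifying each harvest immediately. At 10 mg/L, three 1 L harvests would cover 20 mg with purification losses.

If you're still below about 5 mg/L, borrow a fermenter or outsource a transient HEK run. And check how much you really need, since SPR or BLI usually takes under 1 mg.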